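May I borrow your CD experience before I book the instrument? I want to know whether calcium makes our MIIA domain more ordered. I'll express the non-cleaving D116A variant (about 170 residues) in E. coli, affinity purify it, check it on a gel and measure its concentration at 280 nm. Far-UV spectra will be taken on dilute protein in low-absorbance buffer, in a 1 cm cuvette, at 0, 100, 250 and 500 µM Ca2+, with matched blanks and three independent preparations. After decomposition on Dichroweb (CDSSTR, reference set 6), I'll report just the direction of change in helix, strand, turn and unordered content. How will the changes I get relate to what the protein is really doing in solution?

Far-UV CD responds to the average conformation of the peptide backbone. Calcium has no CD signal, and D116A removes cleavage as a competing cause of change. Without a structural response, the four spectra should overlap. Ordering should instead weaken the negative band near 200 nm and strengthen negative ellipticity around 215 to 225 nm.

Calcium-induced aggregation or adsorption could alter the amplitude, which CDSSTR would misread as structure. At roughly micromolar protein and submillimolar calcium, substantial aggregation is unlikely, and simple loss would shrink the whole spectrum without producing those opposing changes.

Absorbance could also hide the signal. If calcium is added as chloride, up to 1 mM chloride across 1 cm can degrade readings near the 185 nm limit of set 6, and blank subtraction cannot restore lost light. This would show in the detector voltage and can be avoided with calcium sulfate or perchlorate. It would scarcely affect the diagnostic changes above 200 nm.

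Finally, decomposition imperfectly separates strand, turn and disorder. However, set 6 includes denatured proteins, and reference bias and concentration error are largely shared within a titration, so they are unlikely to reverse a substantial trend.

The reported directions should therefore reflect what the D116A domain really does in solution, with less unordered content and more helix or strand indicating calcium-induced ordering. Shifts of only a few percentage points, especially in strand or turn, should be reported as unresolved. The result describes average secondary structure and does not by itself establish a single compact fold.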